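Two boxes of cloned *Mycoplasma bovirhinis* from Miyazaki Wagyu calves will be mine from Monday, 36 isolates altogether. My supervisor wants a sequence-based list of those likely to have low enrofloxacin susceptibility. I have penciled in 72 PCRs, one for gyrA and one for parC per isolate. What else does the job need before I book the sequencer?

It needs 108 PCRs, plus controls. Most Japanese isolates carry the divergent homolog parC′, and often that is the only place where Ser80 is changed. With my penciled plan I should expect to lose about half of the double mutants, and the traces would give me no warning.

I would be filing those with the GyrA-only isolates, which have lower MICs. Yet GyrA Ser83 plus ParC′ Ser80 changes go with enrofloxacin MICs of about 8 µg/mL or more, even with wild-type ParC.

So I'll extract from log-phase cultures and amplify gyrA, parC and parC′ in separate wells with specific primers. I need PG43T as the parC control, HAZ2616 for parC′, and a water blank. I'll purify the products and sequence with the same primers. When aligning, I must remember that Ser83 and Ser80 are *E. coli* numbers, matching GyrA 141 and ParC 87 in the type strain.

I'm booking three targets per isolate. Every isolate with a GyrA Ser83 change and a Ser80 change in either homolog goes on my supervisor's list.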